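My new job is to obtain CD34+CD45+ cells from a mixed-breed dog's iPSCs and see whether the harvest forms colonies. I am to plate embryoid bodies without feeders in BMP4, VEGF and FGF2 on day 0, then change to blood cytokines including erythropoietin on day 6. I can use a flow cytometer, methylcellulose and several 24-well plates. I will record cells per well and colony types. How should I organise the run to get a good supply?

Most people would wait until the wells were full of round cells. Here that risks missing my target. CD34+CD45+ cells appear mainly on days 6–7 and are undetectable by day 9, although CD45+ cells remain. Round cells accumulate until day 18 but become almost entirely erythroid. I will therefore build the run around day 7.

1. I will plate extra wells at the start, since extra days are unlikely to increase my supply.
2. On day 6, I will switch to canine SCF, human TPO and human FLT3L at 50 ng/mL each, canine IL-3 and IL-6 at 5 ng/mL each, and canine erythropoietin at 3 U/mL, retaining the floating cells.
3. On day 7, I will pool floating cells with the dissociated adherent layer. Which fraction is best is unsettled, so pooling is my starting choice.
4. If I need purity, I will try sorting live double-positive cells, without assuming good recovery or potency afterwards.
5. I will plate cells in cytokine-containing methylcellulose with 50 ng/mL canine GM-CSF. From unsorted cells I expect mostly small erythroid colonies and a few macrophage and mixed ones. Day 7 works for colonies, though it has not been shown to give more than a later day.

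The timing apparently comes from one efficient line, and mine could differ or yield less. I will stain replicate wells daily on days 5–9, plus day 14, which I would otherwise have chosen. I will include floating and adherent cells, canine-reactive CD34 and CD45 antibodies, a viability dye and isotype controls, and count viable double-positive cells per well.

If nothing exceeds background, I will check the staining and CD34 induction. If day 14 matches the best day within replicate scatter, I can use it in future, and otherwise I will use the peak. For this run, I am harvesting on day 7.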